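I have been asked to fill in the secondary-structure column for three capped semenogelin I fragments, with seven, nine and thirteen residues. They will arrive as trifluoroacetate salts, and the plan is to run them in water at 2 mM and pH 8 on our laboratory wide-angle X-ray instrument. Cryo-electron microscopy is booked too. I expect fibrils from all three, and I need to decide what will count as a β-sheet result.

A 4.8 Å peak would be an easy yes. What would I write without one? The two shorter fragments fall in the range where β-sheet fibrils can show a peak near 6 Å and no apparent strand reflection, so I cannot treat a blank as a no. The micrographs will establish fibrils but won't tell me their secondary structure.

I need amide I infrared. It is tempting to make a separate sample for that, but then I would be comparing chloride in D₂O with trifluoroacetate in H₂O, perhaps at different ages, and the structures could really differ. Trifluoroacetate obscures the band, so I'll exchange everything to chloride, make one D₂O preparation per fragment, and divide it for both instruments on the same day. I must get aggregates into the beam.

If 4.8 Å shows up, fine. Otherwise I'll look for a strong, narrow band near 1620 cm⁻¹, allowing 1630–1635 cm⁻¹ for less extended sheets. Sheet stacking can go in a footnote as a tentative reading of 6 Å. Fibrils plus the band will count as β-sheet.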